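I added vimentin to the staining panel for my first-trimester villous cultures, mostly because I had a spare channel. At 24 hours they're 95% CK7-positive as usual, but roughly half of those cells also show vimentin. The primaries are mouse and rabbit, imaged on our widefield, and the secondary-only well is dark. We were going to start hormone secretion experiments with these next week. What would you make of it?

I'd suspect CK7 bleeding into the vimentin channel. Villous trophoblasts should be vimentin-negative, keratin staining is very bright, and widefield filters can leak. Your secondary-only well can't test this because it has no bright signal to spill over.

Stain one well for CK7 with only its own secondary, and image both channels at your usual exposures. If the "vimentin" appears, dilute the CK7 antibody or use well-separated dyes, such as 488 and 647. Alongside it, run CK7 with both secondaries. Signal appearing only there means cross-reactivity, which highly cross-adsorbed secondaries should fix. Add a vimentin-only well too, where stromal cells should show bright filaments. A diffuse haze elsewhere suggests that antibody needs titrating.

Your existing images may already tell you. Bleed-through traces exactly the same filaments and is strongest in the brightest CK7 cells, whereas real vimentin has its own pattern. Check also for stromal cells lying beneath trophoblast clusters.

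If half the cells still show filaments with vimentin alone, take it seriously, since some placental mesenchymal cells express keratins and CK7 could be overstating your purity. Stain for GATA3, and if those cells are negative, add EGFR-positive selection or CD9/CD45 depletion. If you isolate by serial trypsin digestion, first try extra rounds, staining each separately and keeping those that are CK7-positive and vimentin-negative. In early rhesus villi, double-positive cells tend to come off first and cleaner trophoblasts later, though human tissue may differ.

I'd keep next week's experiments booked, as the controls only take a day or two. Save some spent medium now to confirm hCG secretion.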